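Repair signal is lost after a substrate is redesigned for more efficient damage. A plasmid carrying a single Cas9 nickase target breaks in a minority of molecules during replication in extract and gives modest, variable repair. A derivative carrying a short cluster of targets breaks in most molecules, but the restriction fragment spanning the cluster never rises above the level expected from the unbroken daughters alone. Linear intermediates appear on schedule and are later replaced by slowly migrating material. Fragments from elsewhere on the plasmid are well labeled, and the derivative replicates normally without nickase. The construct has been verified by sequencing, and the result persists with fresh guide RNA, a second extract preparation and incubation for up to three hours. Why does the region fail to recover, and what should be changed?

Most likely, the cluster itself is suppressing repair. Tandem nickase targets increase breakage but can prevent completion of synthesis, even while broken ends are converted into slowly migrating products. Bound Cas9 probably obstructs repair, though that is unproven. Surviving targets may also be nicked again, and repeats can misalign.

I would return to one efficient target, screening guides and titrating nickase to improve breakage. Remove excess nickase before replication to limit recutting. Plan about six replicates and compare with the no-repair baseline, which for converging forks is 1 − f/2 of the control signal, where f is the fraction of plasmids that break.

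If any nick will do, alternate six tet operators with five Nb.BsmI sites on one strand, nick, and gel-purify to remove the enzyme. Prebind Tet repressor and add it to the extract to inhibit religation. This allows efficient breakage and repair, so use it as a positive control before blaming the extract. Count shortened products, since repair often deletes repeats. Check too that a converging fork can reach the break, since a single end may invade its sister without completing synthesis.

If recovery remains at baseline, digest late samples with a single cutter far from the cluster and run a 2D gel. Branched material that resolves with RuvC and decreases with RAD51 inhibition indicates recombination intermediates, which you can quantify directly. Linear products of unexpected sizes suggest end joining. Also try sites 1 to 2 kb either side of the cluster, since resection or deletions can make the nearer sites uncuttable.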